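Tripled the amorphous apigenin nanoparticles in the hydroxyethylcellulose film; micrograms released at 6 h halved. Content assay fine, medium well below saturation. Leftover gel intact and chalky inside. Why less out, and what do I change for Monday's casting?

Most likely the apigenin is precipitating inside the wet gel, so change to a matrix that disintegrates sooner. At high loading, amorphous particles can dissolve faster than drug escapes, so supersaturation builds until it crystallises, and the concentration driving release falls towards the very low crystalline solubility. That can happen however dilute the bath is, and a content assay won't see it. The runner-up is aggregation during drying, leaving clumps that wet poorly and can't escape the intact gel. A thicker film alone wouldn't halve the micrograms.

Chalkiness isn't proof, so before Monday, examine dry film and chalky residue by X-ray diffraction or crossed polarisers, with a blank for comparison. Crystals only in the residue implicate hydration, while crystals in both point to casting or storage. If neither has any, redisperse a piece and size the particles to check for aggregation.

On Monday, cast the original film as a control, then 2 and 3 times that loading in both hydroxypropyl starch and a lower viscosity hydroxyethylcellulose, aiming for erosion within about six hours. Neither is certain to suit apigenin, so time disintegration and compare micrograms released. Keep the stabiliser to drug ratio constant, add the particles last, and dry promptly in thin layers. For aggregation, add poloxamer 188 at about 10% of drug weight.

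If particles allow, also try 1.5 and 2 times the loading with a quarter of your current hydroxyethylcellulose replaced by PVP K30, or HPMC E5 if that proves tacky. Inhibitors and plasticiser changes are unlikely to be enough while the gel stays intact.

Recheck the winner's content uniformity and crystallinity after storage. If none beats the control, keep the original loading and increase the area.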